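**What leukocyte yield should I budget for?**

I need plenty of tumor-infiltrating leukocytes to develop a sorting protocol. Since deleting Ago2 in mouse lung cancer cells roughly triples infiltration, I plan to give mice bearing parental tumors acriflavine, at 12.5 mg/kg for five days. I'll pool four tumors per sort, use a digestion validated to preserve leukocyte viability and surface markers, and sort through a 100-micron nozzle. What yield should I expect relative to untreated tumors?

**Best answer**

Most people would worry about losing cells during digestion, but your method is validated for that. The weaker link is that your estimate comes from changing only the tissue that attracts the cells, whereas your treatment will also reach the cells you want to collect. A stronger attraction is little help if the supply is impaired, and the net effect can change sign.

Acriflavine reaches leukocytes and their precursors as well as the cancer. You could therefore book a sort for three times the normal yield and arrive with less than untreated mice would have given you.

Under conditions like yours, budget for about half as many leukocytes per milligram. The drug can slow growth as deletion does, and look sound by reporter, knockout, rescue and body weight, while driving infiltration the other way. It can also work without the adaptive immunity that deletion requires. Its topoisomerase activity may harm dividing leukocytes, although that is unproven and host Ago2 could be involved.

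Reports from other labs are mixed, so run a pilot with vehicle-treated, drug-treated and knockout tumors. Weigh each on day five, and count CD45+ cells per milligram before pooling, including the subsets you need. Work out the total per tumor too, since slower growth leaves less tissue. If the drug lowers the count, drop it and harvest from knockout or untreated tumors, whichever supplies more cells.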